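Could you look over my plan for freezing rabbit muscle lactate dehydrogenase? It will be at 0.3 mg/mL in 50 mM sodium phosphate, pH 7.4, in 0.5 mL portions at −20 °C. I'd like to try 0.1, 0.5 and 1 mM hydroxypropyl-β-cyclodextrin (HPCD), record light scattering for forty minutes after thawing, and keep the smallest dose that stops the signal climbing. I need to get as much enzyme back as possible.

Extend your doses a long way upward, and choose among them by how much protein spins out. The signal can stop climbing because large aggregates have already formed and are no longer growing. For bovine liver glutamate dehydrogenase in phosphate, 1 mM HPCD does exactly that while saving little or no enzyme, and preventing the loss takes 75 mM. Doses like yours can reduce aggregation of an antibody, so keep them in, but regard your own recovery as unknown for now.

1. Prepare a sample without additive, your three doses, and HPCD at 10, 50, 75 and 100 mM. Add a sorbitol series over the same range. Sorbitol at 50 mM is my first candidate, because it protects glutamate dehydrogenase, though that dose needs checking with your enzyme.

2. Divide every formulation in two. Freeze one portion in your intended tubes and volume, and leave the other unfrozen.

3. Thaw, set a little aside for scattering, and centrifuge both portions identically, preferably in an ultracentrifuge.

4. Read each supernatant at 280 nm against the matching buffer. Calculate the precipitated fraction as 1 − A/A₀, where A belongs to the thawed portion and A₀ to the unfrozen one. Rank the formulations on this number.

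5. In the scattering data, examine the earliest radii for particles near a micron that stay the same size. Do not judge by number-weighted plots, which can look healthy after most of the enzyme is gone.

6. Assay activity in the best supernatants, and check size by sedimentation velocity, particularly after a benchtop spin, which can miss small aggregates. Circular dichroism or calorimetry will report on folding.

Avoid adding extra for safety, as concentrated HPCD can enlarge aggregates and slightly reduce thermal stability even while it cuts losses. Freeze your stock at the lowest dose that prevents precipitation and passes the size and activity checks.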